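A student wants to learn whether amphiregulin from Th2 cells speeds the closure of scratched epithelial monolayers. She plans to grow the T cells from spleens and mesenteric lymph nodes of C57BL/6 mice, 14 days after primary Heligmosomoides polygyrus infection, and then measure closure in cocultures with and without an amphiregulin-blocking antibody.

**1. Why could routine Th2 polarization spoil the blocking experiment?**

Anti-CD3/CD28, IL-4 and anti-IFN-γ produce plenty of GATA3+ cells but almost no amphiregulin or ST2, the IL-33 receptor. Blocking might do nothing simply because her T cells supply almost nothing to block.

**2. Would supplementing that culture with IL-33 rescue it?**

It would help only slightly. Both the proportion and the count of ST2+ tissue-resident-like cells stay below what IL-2 plus IL-33 gives. Anti-CD3/CD28 is chiefly responsible, although whether responsive cells are suppressed, die or get outgrown is unsettled.

**3. How should she prepare the cells?**

She should leave out all the polarizing reagents and seed total CD4+ cells at 0.5 million/mL in complete RPMI 1640 with 10% FBS, 100 U/mL human IL-2 and 25 ng/mL IL-33. Adding both IL-25 and TSLP, each at 25 ng/mL, gives more cells, though less well characterized ones, while adding just one gains nothing. After five days, she should sort ST2+ cells from the mixed culture for her scratch assay.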